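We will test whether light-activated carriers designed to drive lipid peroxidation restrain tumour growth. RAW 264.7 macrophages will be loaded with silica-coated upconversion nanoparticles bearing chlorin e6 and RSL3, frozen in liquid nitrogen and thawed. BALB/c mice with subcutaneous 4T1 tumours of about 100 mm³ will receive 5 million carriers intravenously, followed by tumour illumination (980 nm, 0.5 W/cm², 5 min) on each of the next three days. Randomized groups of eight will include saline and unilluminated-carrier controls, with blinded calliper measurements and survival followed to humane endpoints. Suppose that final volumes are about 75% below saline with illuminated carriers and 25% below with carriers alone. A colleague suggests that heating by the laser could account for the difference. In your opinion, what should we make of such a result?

Your callipers report tumour bulk, whatever limits it, so it helps to ask what the laser would do with no photochemistry at all. Water absorbs at 980 nm, at roughly 0.5 per centimetre, giving initial heating of about 3 °C per minute at your irradiance. Conduction and blood flow limit that within minutes, so I would estimate a rise of roughly 4–8 °C. A superficial tumour starting near 33–35 °C would briefly reach the high thirties or low forties. Substantial thermal killing generally needs tens of minutes around 43 °C or shorter exposures at higher temperatures. Three five-minute sessions are unlikely to leave 4T1 tumours at a third of their carrier-only volume, and the small amount of nanoparticle reaching them should add little heat.

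The other question is how the illuminated carriers act. Chlorin e6 generates singlet oxygen, which peroxidizes lipids but can also damage proteins and vessels. Volume cannot separate these routes, which limits the mechanistic claim without undermining the treatment effect.

I would take the result as good evidence that illumination substantially increases the carriers' antitumour activity, most likely photochemically, with heating a minor contributor at most. The 25% reduction without light is compatible with activity from RSL3 or the carrier material. Recording tumour temperature and including a laser-only group would answer your colleague directly, and I would expect that group to grow much like saline. To attribute the benefit specifically to lipid peroxidation, show increased oxidized lipids in the tumours and reduced benefit with liproxstatin-1.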